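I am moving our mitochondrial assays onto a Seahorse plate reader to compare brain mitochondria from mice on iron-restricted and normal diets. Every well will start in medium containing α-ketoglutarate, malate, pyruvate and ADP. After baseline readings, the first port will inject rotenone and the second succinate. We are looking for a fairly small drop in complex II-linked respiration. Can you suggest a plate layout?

Change the starting medium first, because extra wells cannot recover a difference that inhibition has hidden. Your α-ketoglutarate will still be there when succinate arrives. It can cut that response by upwards of a third despite rotenone, probably by promoting formation of oxaloacetate, which blocks complex II. Glutamate helps dispose of oxaloacetate.

Fill the main wells with 10 mM glutamate, 2 mM malate, 2 mM ADP and 10 mM pyruvate, with no α-ketoglutarate. Inject rotenone to about 1.5 µM, succinate to 10 mM, and then atractyloside for the non-phosphorylating rate. Titrate the doses on your plates. Put both diets on every plate and compare absolute succinate rates by animal.

This effect has not been widely characterised, so give each isolate some wells in your original medium. Estimate suppression as 1 − (succinate rate in α-ketoglutarate wells / succinate rate in glutamate wells), separately for each diet, without using it as a correction factor. Reserve a few more glutamate wells for confirmation, injecting succinate before rotenone. Let the glutamate wells decide whether diet matters.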